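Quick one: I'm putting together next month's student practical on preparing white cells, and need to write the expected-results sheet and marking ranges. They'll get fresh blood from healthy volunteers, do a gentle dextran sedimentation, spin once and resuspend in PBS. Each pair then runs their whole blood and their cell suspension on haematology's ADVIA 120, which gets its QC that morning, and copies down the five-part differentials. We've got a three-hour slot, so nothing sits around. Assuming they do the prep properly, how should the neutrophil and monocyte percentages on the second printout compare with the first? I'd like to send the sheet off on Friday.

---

Dextran mainly removes red cells, and one spin should recover all the white cell types, so the true proportions ought to change only modestly. Some monocytes may stick to the plastic, but fresh blood and quick handling make ageing and major selective loss unlikely. That would suggest writing "about the same" on the sheet.

However, the printout depends on how the ADVIA 120 recognises cells. It separates neutrophils from monocytes by size and peroxidase staining, after treatment with detergent and fixative designed for whole blood. Your second sample has lost nearly all its plasma protein and red cells, which changes the conditions of that chemistry, and dextran handling and pelleting can also mildly activate neutrophils. If they stain less strongly or scatter differently, some can cross into the neighbouring monocyte region. Neutrophils would then seem to vanish and monocytes to appear, with the actual cells unchanged. Because neutrophils are so much more numerous, misplacing just a tenth of them could roughly double the monocyte figure. Morning QC would not catch this, as it doesn't test washed cells in PBS.

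So I would not promise matching percentages. If they diverge, I expect lower neutrophils and higher monocytes on the second printout, possibly with flags or more large unstained cells. I'm only moderately sure of that shift and can't predict its size, but it could penalise students who did everything properly.

Before Friday, run the exact prep on two or three donors, and compare both printouts with manual differentials on stained smears. If the smears agree while the printouts diverge, describe the shift on the sheet as an analyser artefact and mark the students on their interpretation. Set numerical ranges only from that trial.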